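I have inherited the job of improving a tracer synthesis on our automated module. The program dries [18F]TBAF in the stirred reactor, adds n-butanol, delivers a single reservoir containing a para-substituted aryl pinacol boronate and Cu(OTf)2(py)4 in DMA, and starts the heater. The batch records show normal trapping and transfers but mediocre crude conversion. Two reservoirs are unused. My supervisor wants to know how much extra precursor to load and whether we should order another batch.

Before ordering anything, I need to split that shared reservoir. As the module is plumbed, copper never gets time with fluoride in the absence of boronate. That can cost about half the conversion at low loading, and a larger precursor charge would be an expensive way to compensate. The suggested reason is that a copper–fluoride complex forms first and helps transmetalation, although this is unproven.

I will put 7 µmol of boronate in 300 µL DMA in one reservoir, calculating milligrams as 7 × molecular weight / 1000. A spare reservoir will hold one equivalent of copper complex, about 4.9 mg, in 100 µL DMA. I should confirm in a cold run that such a small volume actually reaches the reactor.

The new program will dry the fluoride with just 0.75 µmol tetrabutylammonium bicarbonate, cool the reactor to room temperature, and deliver 200 µL n-butanol. Next comes the change that matters most: it will deliver only the copper and stir for 5 minutes with the heater off. After that it will add the boronate, stir at 110 °C for 10–15 minutes, cool, and quench with 1 mL water. If the lines need larger volumes, I must keep butanol to DMA near 1:2.

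I cannot promise the gain, since the evidence is slim and five minutes is merely a workable choice. I will run the old and new programs several times each. If the new one wins, I will keep the hold and step copper and boronate down together for as long as we meet our target. For heating, I want the largest value of conversion × 2^(−t/109.7), with t in minutes.

Finally, I will co-inject the product with its reference on HPLC and run authentic protodeboronated arene. That impurity could land in our collected fraction and compete for the same target.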